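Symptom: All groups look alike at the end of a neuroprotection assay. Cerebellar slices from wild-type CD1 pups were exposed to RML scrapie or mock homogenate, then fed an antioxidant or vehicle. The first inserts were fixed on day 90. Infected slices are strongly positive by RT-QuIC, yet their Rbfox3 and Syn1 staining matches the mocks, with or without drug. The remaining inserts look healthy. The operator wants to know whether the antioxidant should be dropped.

Likely cause: The harvest came before the damage. These slices keep roughly the pace of an infected mouse, with prion load leveling off near week 11 and neuronal and synaptic loss becoming detectable around week 20. On day 90, the antioxidant probably had nothing measurable to prevent.

Remedy:

1. Keep feeding and dosing the remaining inserts. Good cultures can survive 168 days, and similar staining on days 84–112 is expected.

2. Save most slices for days 140 and 168, and declare day 168 the primary comparison. If too few remain, restart with harvests on days 28, 56, 84, 112, 140 and 168, weighted toward the last two.

3. Secure supplies for 24 weeks. A full run with three 1 mL changes weekly needs 72 mL of dosed medium per insert, before overage. Start a backup batch, since poor cultures can die partway.

4. Locate the plateau using serial harvests of untreated infected slices. Fit log10 seeding activity to y = M/(1 + exp(−k(t − h))), where t is time, M the maximum, k the rate constant and h the midpoint. The curve reaches 95% of M at h + ln(19)/k. Check protease-resistant prion protein too, because the measures can diverge late. Provisionally allow another nine to ten weeks for degeneration.

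5. Measure Rbfox3 and Syn1 stained area in confocal projections of the granule layer, averaging three fields per slice. Do not use Gfap or Iba1 as an early signal, since they may respond late or not at all.

6. Verify that infected vehicle slices have lost staining against mocks of the same age. Only then judge the antioxidant. Without that loss, record the assay as inconclusive.

The evidence for this timing is thin, and subtle earlier loss is possible. Shorten the schedule only if your own pilot detects it. Other strains, species, brain regions and overexpressing mice need their own dates.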